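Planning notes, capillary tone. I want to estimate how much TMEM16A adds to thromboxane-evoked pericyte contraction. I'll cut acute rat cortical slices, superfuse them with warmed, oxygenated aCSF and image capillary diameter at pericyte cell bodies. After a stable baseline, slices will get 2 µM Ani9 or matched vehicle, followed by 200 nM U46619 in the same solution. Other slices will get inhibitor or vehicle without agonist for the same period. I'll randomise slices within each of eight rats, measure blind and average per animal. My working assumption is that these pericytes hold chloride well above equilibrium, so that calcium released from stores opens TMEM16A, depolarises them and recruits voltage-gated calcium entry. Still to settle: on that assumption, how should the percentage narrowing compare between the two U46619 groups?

Your two U46619 groups share animals, vehicle, timing and agonist dose, so the question is what else Ani9 could change. If it blocked voltage-gated calcium channels or the contractile machinery directly, it would mimic TMEM16A inhibition, and that error would not cancel against vehicle. Your agonist-free slices could also miss it if resting tone is low. However, Ani9 inhibits TMEM16A at roughly 0.1 µM and is comparatively selective. Explaining a sizeable reduction would require substantial block of another target at only 2 µM, which is unlikely.

Starting diameter could also differ if Ani9 relaxes resting tone, shifting the denominator. I expect little change in unstimulated slices, where calcium and channel activity should be low, and your inhibitor-only group measures this directly.

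On your assumption, percentage narrowing should be clearly smaller with Ani9 than with vehicle, because Ani9 removes the chloride efflux that depolarises pericytes and amplifies calcium entry. Some narrowing should remain, since thromboxane receptors still drive store release and Rho kinase-mediated calcium sensitisation. Correct each group against its agonist-free counterpart, then take the difference within each rat as your estimate of the TMEM16A-dependent contribution at 200 nM U46619.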